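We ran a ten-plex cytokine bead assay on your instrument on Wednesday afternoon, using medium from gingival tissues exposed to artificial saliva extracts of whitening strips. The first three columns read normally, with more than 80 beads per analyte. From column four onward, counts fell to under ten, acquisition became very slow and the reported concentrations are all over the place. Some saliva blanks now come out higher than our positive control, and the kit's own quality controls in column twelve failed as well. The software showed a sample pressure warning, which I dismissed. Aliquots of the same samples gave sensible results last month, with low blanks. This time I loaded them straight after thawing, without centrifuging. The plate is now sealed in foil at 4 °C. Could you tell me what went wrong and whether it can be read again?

The sample probe most likely clogged around column four, and the plate may well be readable again. Unspun, thawed medium can carry debris, precipitate and gel polymer from the strips. A blockage explains the pressure warning, slow acquisition and failed kit controls, and values from fewer than ten beads are unreliable, including those high blanks.

Bead clumping in the wells may have contributed. Bead loss during washing is less likely, as it wouldn't cause a pressure warning.

I'd try the following as soon as possible, since signal declines with storage:

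- Have the probe removed, sonicated and flushed, then run the unclog routine, check probe height and run verification beads. Let whoever manages the instrument know, as it may still be blocked.
- Once verification passes, wash the plate twice on the magnet, assuming magnetic beads. Resuspend in the kit's reading volume and shake for five minutes at about 800 rpm.
- Read a column twelve control and a few affected wells first. Normal counts confirm a blockage. Low counts with many events outside the doublet gate suggest clumping, so pipette gently and retry. Few events of any kind mean the beads were lost or used up.
- If counts recover, read the whole plate, including standards, rather than using Wednesday's curve. Keep the test well readings, as each read consumes beads.

Accept wells with at least 35 beads per analyte, preferably 50, provided the kit controls are in range and the standards recover at about 80 to 120%. The first three columns may be depleted, so if your standards were there and now fail, repeat the assay with fresh aliquots. I'd also confirm any key results if the plate has waited more than a day or two.

Next time, spin thawed samples at 10,000 g for ten minutes and load only the supernatant. Pause at any pressure warning, which saves the unread wells.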